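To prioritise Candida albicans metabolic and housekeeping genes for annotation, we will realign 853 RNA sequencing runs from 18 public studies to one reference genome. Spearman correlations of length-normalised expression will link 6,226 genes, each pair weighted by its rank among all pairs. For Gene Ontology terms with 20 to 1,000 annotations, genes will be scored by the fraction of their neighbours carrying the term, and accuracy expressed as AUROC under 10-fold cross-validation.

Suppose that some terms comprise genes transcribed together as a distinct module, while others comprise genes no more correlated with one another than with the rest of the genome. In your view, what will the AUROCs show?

Let's picture a Candida cell in one of these cultures. As sugar runs down or the temperature changes, it adjusts whole programmes within minutes, turning ribosome production down or alternative carbon metabolism up. Genes in a module rise and fall together across samples, so their pairs rank highly. When we hide a tenth of the labels, each hidden member still has strong links to labelled partners and scores well. A member of an uncorrelated term has no such advantage.

Now we follow the cell through harvesting. While it waits in a pellet, it may run short of oxygen and nutrients, so its RNA may partly reflect handling by the time it is frozen. But it responds through its own regulatory modules, and we need genes to covary more than we need the cell to remain in its nominal condition. To mislead us, handling or study effects would have to swamp the biological variation across 18 studies or selectively link a term's genes. The first is unlikely, and the second contradicts our premise for the uncorrelated terms.

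Could well-annotated hubs win for every function? That would be a concern if we summed votes, since more connections would bring more votes. Here we take a fraction, dividing by each gene's total connection weight. A hub with unselective neighbours therefore scores about the term's background frequency, like any other gene. A residual bias would require heavily annotated genes to connect preferentially to one another, and our uncorrelated terms have no such excess among their members.

We should therefore see AUROCs well above 0.5 for the distinct modules, roughly 0.8 or higher for tight ones such as ribosomal proteins, and values near 0.5 for the uncorrelated terms, with more scatter among small terms. We can prioritise candidates for the high-scoring terms, while a chance score means that coexpression is uninformative for that function.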